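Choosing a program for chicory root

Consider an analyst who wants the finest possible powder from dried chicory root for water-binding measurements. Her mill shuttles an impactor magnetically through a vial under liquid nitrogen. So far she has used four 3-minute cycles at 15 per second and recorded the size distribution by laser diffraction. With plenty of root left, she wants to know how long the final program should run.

Duration cannot be chosen sensibly until the rate is right. A plot of particle size against rate can be U-shaped, with the fastest setting giving around twice the diameter of a moderate one. Extra grinding at an excessive rate tends to stall, so a time series at 15 could be mistaken for the limit of the material.

The analyst should mill identical fresh loads at 8, 10, 12 and 15 per second. Each receives 5 minutes of precooling and four 3-minute cycles separated by 1-minute cooling pauses. She ranks them by D[3,2] = 1/Σ(vᵢ/dᵢ), with vᵢ the volume fraction at diameter dᵢ, and checks the 90th-percentile diameter for coarse remnants.

At the rate giving the smallest particles, she then varies cycle length from 1 to 5 minutes and keeps the shortest on the plateau. Separate loads at that rate and those beside it confirm the choice. An optimum near 10 is only a thinly supported first guess, and a different root, load or vial calls for a new comparison.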